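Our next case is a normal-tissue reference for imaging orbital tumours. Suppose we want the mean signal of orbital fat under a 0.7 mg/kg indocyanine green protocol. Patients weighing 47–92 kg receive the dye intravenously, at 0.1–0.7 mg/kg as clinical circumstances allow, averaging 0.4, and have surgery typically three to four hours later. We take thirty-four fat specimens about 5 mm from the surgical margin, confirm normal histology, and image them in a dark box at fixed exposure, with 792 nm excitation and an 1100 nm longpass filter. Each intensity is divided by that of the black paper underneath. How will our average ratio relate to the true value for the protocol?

The measured ratio has two parts: a baseline from tissue autofluorescence, stray light and detector background, and a contribution from retained indocyanine green. At these doses, the second should scale roughly with the amount given per kilogram. Weight is therefore largely accounted for, but dose is not. Every patient receives the target dose or less, so the differences cannot average out, and dividing by black paper corrects nothing about dye delivery.

The mean dose is 0.4/0.7, or 57%, of the target. If dye supplied all the signal, the average would be about 43% low. If it supplied half the signal at the protocol dose, the shortfall would be about 21%. Keeping the error below 5% requires dye to contribute less than roughly an eighth.

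Rapid clearance is the best argument that it might contribute so little. The initial plasma half-life is only a few minutes, and normal fat retains much less than tumour. However, a small fraction enters the interstitium and clears more slowly, and that residue still scales with dose. Tissue autofluorescence is also very weak beyond 1100 nm, where the dye's emission tail remains detectable. Even a small residue can therefore be an appreciable share of the reading, unless instrument background dominates.

The average ratio will most likely underestimate the true value for 0.7 mg/kg, plausibly by a few tens of percent as a rough estimate, with about 43% as the limit under linear scaling. Used as a reference, it would exaggerate tumour contrast and set the normal threshold too low. The remedy is to use patients given 0.7 mg/kg, or to regress the ratio on recorded dose, allowing for time to excision, and estimate the value at 0.7. Simply multiplying by 1.75 would overcorrect, because it also scales the baseline.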